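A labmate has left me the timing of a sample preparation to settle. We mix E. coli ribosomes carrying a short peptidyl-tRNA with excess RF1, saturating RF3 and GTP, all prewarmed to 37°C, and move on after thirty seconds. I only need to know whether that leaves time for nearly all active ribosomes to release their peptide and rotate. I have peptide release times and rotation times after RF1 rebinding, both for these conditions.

The usual estimate adds peptide release to rotation after rebinding, which leaves out the activation step that only newly terminating ribosomes go through. Near 20°C that step takes around 30 s regardless of RF3, and the sum can be tenfold low. Our reaction is at 37°C, however. Activation already takes under a second at 30°C, so there is no long wait to allow for here. I will add the two times as usual, confirm that thirty seconds is many times their sum, and keep the incubation as written if it is.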